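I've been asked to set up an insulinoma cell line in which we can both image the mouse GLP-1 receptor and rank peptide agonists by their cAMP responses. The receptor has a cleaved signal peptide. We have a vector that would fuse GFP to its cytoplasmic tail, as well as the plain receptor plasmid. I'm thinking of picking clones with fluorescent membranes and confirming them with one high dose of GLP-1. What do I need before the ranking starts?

I need to know that the fusion responds at normal agonist concentrations, and one high dose can't tell me. The warning comes from human A2A in stable HEK293 lines. With a bulky protein G/streptavidin-binding peptide cassette on its tail, it holds antagonist tightly and makes a comparable maximum of cAMP, yet takes about 20 to 30 times more agonist than when the cassette is N-terminal. That pattern isn't established for GFP, my receptor or these cells, so I have to measure it here.

I shouldn't simply copy the A2A solution and put GFP at the very front. A2A has no signal peptide, whereas mine does, and a tag ahead of it can be lost or disrupt targeting.

I'll make both the tail fusion and untagged lines, then choose clones with similar surface expression so that receptor number doesn't confuse the comparison. I'll run complete GLP-1 curves together, with repeats. If the fusion needs more agonist, beyond the scatter among repeats and clones, the tag impairs signalling and I'll drop it. If potency is preserved, I'll use it for the ranking.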